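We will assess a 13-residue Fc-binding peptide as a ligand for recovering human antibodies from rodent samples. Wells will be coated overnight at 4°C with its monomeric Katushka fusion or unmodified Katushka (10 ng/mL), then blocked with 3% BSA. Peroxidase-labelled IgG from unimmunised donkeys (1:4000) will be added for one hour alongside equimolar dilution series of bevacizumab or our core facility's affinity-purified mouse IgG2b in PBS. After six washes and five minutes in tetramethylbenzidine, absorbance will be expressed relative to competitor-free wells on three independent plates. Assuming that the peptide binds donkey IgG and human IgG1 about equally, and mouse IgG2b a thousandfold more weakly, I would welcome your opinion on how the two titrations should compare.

Let's follow a peptide on the plate. After coating and blocking, it meets labelled donkey IgG, roughly 1 nM for a typical stock, together with competitor. For an hour it exchanges partners according to concentration and affinity.

Could a faulty reagent hide mouse competition? Both titrations share the tracer, so displacement by bevacizumab validates it, and non-immune donkey IgG should not appreciably bind either competitor. The purified IgG2b would need to be about 99.9% inactive to fake a thousandfold gap, which is implausible.

Next our peptide faces six washes, during which departing tracer is not replaced. We offered only about 1 ng of fusion per 100 µL well, so colour after five minutes could be faint. That affects both titrations equally, but we should first check that competitor-free wells clearly exceed unmodified Katushka, and raise the coating towards 1 µg/mL if they don't.

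With that signal established, we expect bevacizumab to give a sigmoidal fall towards background, with the IgG2b curve about three logs to its right. If bevacizumab halves the signal at, say, 30 nM, IgG2b would need roughly 30 µM. Over an ordinary shared range, the mouse curve will therefore stay near 100%, perhaps dipping at the top.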